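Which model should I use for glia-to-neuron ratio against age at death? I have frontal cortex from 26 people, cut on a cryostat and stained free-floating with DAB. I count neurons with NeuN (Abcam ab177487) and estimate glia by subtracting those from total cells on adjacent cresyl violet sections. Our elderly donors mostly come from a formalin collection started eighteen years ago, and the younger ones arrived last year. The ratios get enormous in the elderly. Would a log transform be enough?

Fix the denominator before choosing a model. Every neuron your antibody misses gets counted as glia, and ab177487, although fine after one year in formalin, may label almost nothing after five or more. No transform restores those cells.

Look at your cresyl violet slides. Recognizable neurons where NeuN is blank point to failed detection. Then restain spare sections with Abcam ab104224 at 1:5,000 for 18 hours at room temperature, after 20 minutes of pH 6.0 citrate retrieval in a boiling bath. Switch to an anti-mouse secondary. This mouse monoclonal can reveal neurons after two decades of fixation, and that ability matters more than host or clonality. Experience varies between labs, so try it on both ends of your collection before recounting.

Next, model the ratio on age plus fixation years. You will need elderly donors fixed recently, or young donors fixed long ago, to separate the two convincingly. Even successful NeuN staining fades somewhat, as does the Nissl stain behind your totals. Glial markers offer no easy confirmation either, since storage weakens Iba1 and can strengthen GFAP.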